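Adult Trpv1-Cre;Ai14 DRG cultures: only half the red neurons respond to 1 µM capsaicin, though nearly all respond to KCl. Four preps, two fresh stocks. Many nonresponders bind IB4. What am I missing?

Your cultures are probably fine. Trpv1 is expressed broadly during development, then switched off in many neurons, especially IB4-positive nonpeptidergic ones. Ai14 labels them permanently, so about half responding is plausible, and your KCl responses and fresh stocks argue against sick cells or bad drug.

- To confirm, run Trpv1 RNAscope or a validated TRPV1 stain. Red nonresponders should be mostly negative.
- To catch weak expressers, finish with 10 µM capsaicin before KCl.
- To label current expression, give adult Trpv1-Cre mice a Cre-dependent GFP AAV, intrathecally for example, and allow three to four weeks.

For now, you can enrich for responders by choosing small red cells that don't bind fluorescent IB4 in a live stain.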